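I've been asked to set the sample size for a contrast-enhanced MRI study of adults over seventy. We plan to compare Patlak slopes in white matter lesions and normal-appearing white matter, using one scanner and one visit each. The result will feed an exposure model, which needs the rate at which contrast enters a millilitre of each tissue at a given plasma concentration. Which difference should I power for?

These tissues may have unequal vascular beds, and transfer across a boundary depends on its extent as well as its tightness. That causes trouble when a slope is read as permeability. Adding plasma volume as a covariate doesn't settle such a claim, since wider lesion vessels hold more plasma per unit surface and adjustment can hide leakier walls. Labs also find lesion plasma volume shifting in opposite directions, so anyone making that claim must check their own data.

Our model, though, needs entry per millilitre. Contrast counts equally whether it arrives through more wall or leakier wall, so permeability times surface is exactly the quantity wanted.

I'll power for the smallest unadjusted slope difference that matters to the model, using a paired calculation and the expected spread of within-person differences.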